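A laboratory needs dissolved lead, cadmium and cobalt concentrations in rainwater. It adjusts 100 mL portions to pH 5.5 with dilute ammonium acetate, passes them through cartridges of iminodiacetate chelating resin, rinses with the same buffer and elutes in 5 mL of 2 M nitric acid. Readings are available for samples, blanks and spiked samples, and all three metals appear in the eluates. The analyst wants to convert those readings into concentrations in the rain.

The calculation follows from a mass balance for each metal.

1. A sample of volume V and concentration C delivers a mass CV to the cartridge.
2. A fraction R survives loading, rinsing and elution, while reagents contribute a blank mass b. An eluate of volume v therefore has concentration E = (RCV + b) / v.
3. Pure water treated identically gives B = b / v. Subtraction leaves E − B = RCV / v.
4. A duplicate sample spiked with mass m gives a reading S that exceeds E by Rm / v. Hence R = (S − E)v / m.
5. Rearranging gives C = (E − B)v / (RV). With these volumes, C = (E − B) / (20R).

Nothing in this derivation identifies the sites that held the metal. That matters when R is offered as evidence that a DNA aptamer recognises lead. In dilute buffer, the backbone and support also retain divalent ions, so R combines recognition with background. For lead aptamers on Sepharose, one then loads and washes in 5 mM MgCl₂ at pH 6.0 and compares the result with control DNA.

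Here the sorbent is iminodiacetate resin. It carries no DNA, and its chelating groups are meant to collect all three metals. Finding them together is the intended result, and total recovery is exactly the quantity required. The analyst should keep the acetate buffer and apply the equations directly, with no added magnesium or sequence control.

In practice, calibrate in acid matching the eluent, average the blanks, obtain R separately for each element from step 4, and insert it into step 5. The derivation assumes that the spike behaves like the native metal and that R does not depend on load. Let spikes equilibrate before extraction, and confirm that two spike levels give similar recoveries. Then report the three corrected concentrations.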